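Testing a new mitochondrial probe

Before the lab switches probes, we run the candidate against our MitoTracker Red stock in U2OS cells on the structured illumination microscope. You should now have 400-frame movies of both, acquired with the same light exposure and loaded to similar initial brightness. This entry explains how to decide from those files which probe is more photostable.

1. Use averaged raw frames if reconstruction rescales brightness, because time points must be comparable.
2. Mask mitochondria by recalculating Otsu's threshold on each frame of a lightly smoothed duplicate, since they move and dim. Masking matters most: illuminated mitochondria can shed dye into the endoplasmic reticulum (ER), propping up or even raising whole-cell brightness, so the leakier probe may appear to win.
3. Inspect masks throughout. Truncate the analysis when they admit ER or drop faint mitochondria, since either distorts retention.
4. Record unfiltered means for mask (M), cell (C), cytoplasm outside the slightly dilated mask (O) and empty background (B), to distinguish useful from stray signal.
5. Plot M − B and C − B, each divided by its first value, because a higher cell curve suggests leakage. Judge probes on frames to 80% mitochondrial retention and on the final value.
6. Track (O − B)/(M − B) to reveal escaping dye, confirming rises with an ER marker.
7. Note when reconstructed mitochondria widen by 25% at half maximum, because bright probes can still be phototoxic.
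8. Nudge the thresholds and recheck the winner, as this recipe is not a validated standard.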